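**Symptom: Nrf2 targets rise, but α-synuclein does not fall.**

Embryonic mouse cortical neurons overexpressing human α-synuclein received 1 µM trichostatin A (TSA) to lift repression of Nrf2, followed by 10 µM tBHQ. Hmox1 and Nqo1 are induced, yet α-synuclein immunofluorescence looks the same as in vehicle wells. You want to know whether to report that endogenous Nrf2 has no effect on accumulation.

**Likely cause.** Suspect the activator first. Neurons have weak antioxidant defences, and tBHQ starts to stress and kill them at about 10 µM. Oxidative stress promotes α-synuclein aggregation, so it may cancel Nrf2's benefit even while target genes rise. This explanation is unproven.

**Remedy.**

1. Treat separate astrocyte and astrocyte-free neuronal cultures for 8 hours with tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM).
2. Measure Nrf2 activation by Srxn1 qPCR in the astrocytes, because repressed neurons will not respond.
3. Measure the stress gene Jun in the neurons, and score survival at 24–48 hours.
4. Compare compounds at equal Srxn1 induction, and choose an effective dose that causes neither Jun induction nor death. This is the deciding step. Expect it to favour 250 nM CDDO-TFEA, but confirm that, since it is also an electrophile.
5. Repeat with 8 hours of 1 µM TSA, then 24 hours of your chosen activator.

**Verification.** The combination should lower α-synuclein. Either drug alone should not, and the benefit should disappear in Nrf2-knockout neurons.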